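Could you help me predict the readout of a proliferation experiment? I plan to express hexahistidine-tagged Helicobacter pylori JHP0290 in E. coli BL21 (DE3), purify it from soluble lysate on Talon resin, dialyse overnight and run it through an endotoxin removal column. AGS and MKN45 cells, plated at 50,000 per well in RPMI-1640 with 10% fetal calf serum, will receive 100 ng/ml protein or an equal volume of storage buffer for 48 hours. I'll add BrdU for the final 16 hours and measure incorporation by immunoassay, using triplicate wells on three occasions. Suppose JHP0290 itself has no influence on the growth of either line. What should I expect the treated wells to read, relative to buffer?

If the protein is inert, I need to ask what else arrives with it. Lipopolysaccharide from E. coli is the obvious candidate, because removal columns are imperfect and the buffer control would contain none. However, the dose is only 100 ng/ml of protein. Assuming a rough residue of 0.1 to 1 endotoxin unit per microgram, the wells would receive about 1 to 10 pg/ml of lipopolysaccharide. Growth effects on gastric epithelial lines, where they occur, generally need nanograms to micrograms per millilitre, and these cells are far less sensitive than monocytes. Even a cleanup a hundred times worse would barely reach that range, so I doubt it will matter.

I also wonder about imidazole or cobalt from the Talon step, but overnight dialysis followed by a large dilution into medium should leave both far below active concentrations. Meanwhile, the 10% serum is already driving proliferation strongly in both arms, making a weak contaminating stimulus harder still to see.

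I would expect treated wells to read essentially the same as buffer in both AGS and MKN45 cells, at about 100% of control BrdU incorporation, with ordinary scatter of roughly 10 to 15% and no consistent direction across the three occasions.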